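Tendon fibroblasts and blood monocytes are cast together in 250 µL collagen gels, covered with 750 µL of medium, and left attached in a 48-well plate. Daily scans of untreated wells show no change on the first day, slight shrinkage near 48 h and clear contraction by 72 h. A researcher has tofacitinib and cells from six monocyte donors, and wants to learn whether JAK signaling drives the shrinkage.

Final area reflects days of signaling, possibly TGF-β first and JAK-activating cytokines afterward. An inhibitor's effect therefore depends on both its target and its arrival time. An early dose might fade or alter the cells, so its failure cannot exclude the pathway.

It follows that some gels must begin drug-free. Add 10 µL of 100 µM tofacitinib to the existing medium at either 0 h or 24 h. Compare 72 h contraction with donor-matched vehicle, treating the later arm as primary. That timing is provisional, so if both fail, check phospho-STAT3 suppression and try other times.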